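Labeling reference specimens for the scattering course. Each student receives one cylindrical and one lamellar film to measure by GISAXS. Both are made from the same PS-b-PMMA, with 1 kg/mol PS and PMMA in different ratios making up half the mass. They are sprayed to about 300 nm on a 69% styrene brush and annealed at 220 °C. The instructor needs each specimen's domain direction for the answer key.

1. Pencil in "horizontal cylinders" and "mostly vertical lamellae." Brush tables for neat copolymers suggest the reverse, but abundant short chains probably gather at the substrate and change the favored arrangement.
2. Establish the primary position q* using companion films, starting at low loading, because brightness alone cannot identify it.
3. Check for a dominant in-plane peak near 0.866q* for flat cylinders, and integer orders without a ring for standing lamellae.
4. Finalize the key after cross-sectional imaging, since this behavior is established only narrowly and mixed orientations occur.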